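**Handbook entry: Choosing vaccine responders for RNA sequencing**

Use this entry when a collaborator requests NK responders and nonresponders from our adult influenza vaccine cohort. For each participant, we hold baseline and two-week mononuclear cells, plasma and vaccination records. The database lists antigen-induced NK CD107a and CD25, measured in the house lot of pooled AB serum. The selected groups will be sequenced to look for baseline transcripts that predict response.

Adult serum pools contain influenza antibodies that trigger CD107a and CD25 about equally at both visits. Ranking donors on those small differences risks sequencing groups defined by noise.

1. Pass part of the house lot through protein G and confirm IgG removal by influenza ELISA. Using one lot keeps the media comparable.
2. Reassay both visits for 18 hours in 10% intact and 10% depleted serum, with and without antigen. The depleted wells show largely antibody-independent activity.
3. Assign cellular responders by the rise in control-subtracted IFN-γ within one medium. This matters most, because IFN-γ reflects IL-2 help, whereas CD25 needs IgG and type I interferon but not detectably IL-2.
4. Select within cytomegalovirus strata. Carriers boost poorly, so an unstratified signature could simply identify infection.
5. Score antibody responses separately, using CD107a on baseline cells with the donor's earlier and later plasma. Keep vaccine types apart, because intramuscular products can produce gains not seen with nasal ones.
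6. Repeat a subset before releasing labels. Experience differs across laboratories, and later plasma sometimes lowers CD107a.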